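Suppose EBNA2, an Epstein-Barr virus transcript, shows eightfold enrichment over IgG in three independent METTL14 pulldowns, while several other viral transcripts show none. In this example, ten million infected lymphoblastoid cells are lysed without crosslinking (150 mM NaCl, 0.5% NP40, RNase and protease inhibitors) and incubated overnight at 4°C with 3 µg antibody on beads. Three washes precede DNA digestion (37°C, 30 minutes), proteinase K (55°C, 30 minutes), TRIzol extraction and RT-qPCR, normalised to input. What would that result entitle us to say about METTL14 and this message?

We have an enrichment that is large, about three PCR cycles, and that recurs in three independent pulldowns. Normalising to input accounts for how abundant the message is, the IgG comparison accounts for general sticking to beads and antibody, and the unenriched transcripts show that METTL14 is not simply bringing down all viral RNA.

Because these cells carry multiple copies of the viral genome, we might ask whether our primers are amplifying DNA. For that to explain the result, viral DNA would have to come down preferentially with METTL14, survive the digestion, and then follow the RNA through TRIzol, which leaves most DNA in the interphase and organic layer. It would also have to favour EBNA2, although the other viral genes lie on the same episome and we have done nothing to shear it. Carried-over genomes should raise those other targets too, and they show no enrichment. DNA is therefore not a credible source of an eightfold, selective signal.

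How we word the conclusion follows from what a native pulldown captures. Mild detergent and physiological salt preserve protein complexes, so we recover RNA held by METTL14 itself or by partners such as METTL3, as those complexes exist in the lysate. The assay measures association, and leaves direct contact, methylation and effects on the message's fate as separate questions.

We are entitled to say that EBNA2 RNA associates reproducibly with METTL14 or a complex containing it in extracts of these infected cells, and that the association is selective among the viral transcripts we tested.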